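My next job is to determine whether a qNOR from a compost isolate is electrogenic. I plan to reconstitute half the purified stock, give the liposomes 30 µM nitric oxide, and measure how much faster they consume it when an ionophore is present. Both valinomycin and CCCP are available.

I'll screen both at working doses in detergent, with solvent controls, and keep one that leaves activity unchanged. On slim evidence, only valinomycin slows one solubilised qNOR, though both stimulate its liposomes similarly, so masking isn't established. High NO clearly inhibits those liposomes only when uncoupled, making early slopes misleading.

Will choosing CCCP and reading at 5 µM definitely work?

No. That suits the known enzyme, and mine may differ. I'll record separate traces to depletion, find my own peak, and divide uncoupled by coupled rate at that concentration.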